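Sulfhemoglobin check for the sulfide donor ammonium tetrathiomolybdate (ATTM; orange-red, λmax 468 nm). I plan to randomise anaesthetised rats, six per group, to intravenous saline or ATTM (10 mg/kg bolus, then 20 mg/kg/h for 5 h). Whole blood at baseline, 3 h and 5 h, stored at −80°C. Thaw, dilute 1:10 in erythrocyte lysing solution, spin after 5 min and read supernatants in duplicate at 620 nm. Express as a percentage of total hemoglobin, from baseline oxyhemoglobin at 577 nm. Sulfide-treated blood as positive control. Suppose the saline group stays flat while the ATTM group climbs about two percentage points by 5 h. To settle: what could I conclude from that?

Let's ask what treated blood contains that saline blood doesn't, starting with the coloured drug. We give 110 mg/kg in total, about 0.4 mmol/kg, so let's allow roughly 1 mM in blood against 9 mM haem. Two percentage points corresponds to roughly 0.3 absorbance units at 620 nm in our diluted lysate. To supply that, ATTM would need an extinction coefficient near 3,000 per molar per centimetre, around a quarter of its peak value. We are 150 nm beyond that peak, where its tail is far weaker, and our 577 nm reading comes from drug-free baseline blood.

That baseline denominator does mean that changes in haemoglobin concentration won't cancel. However, oxyhaemoglobin absorbs only about 1–2% as much at 620 nm as at 577 nm, so even 20% haemoconcentration would give us just a few tenths of a point.

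We should also consider methaemoglobin, which absorbs near 630 nm. It is several times weaker than sulfhaemoglobin at 620 nm, so we would need roughly 10% extra, confined to treated rats. That is unlikely from a reducing sulfide donor, and ordinary storage oxidation is shared with the controls. A 620 nm band that persists after adding cyanide to an aliquot would confirm the assignment.

We can reasonably conclude that this ATTM regimen causes a modest rise in sulfhaemoglobin, about two points on this assay by five hours. We should describe that as an absorbance-based estimate, since an exact fraction of haemoglobin requires allowing for the two pigments' different extinction coefficients.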